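Dear colleague,

A reactive step acts on whatever is susceptible, regardless of what we intended, and its extra products are easily misread.

Crystallographers sometimes use a kinase to put phosphate on a peptide tethered to the binding protein 14-3-3. The tether itself can end up lying backwards in the binding groove, probably because it was phosphorylated too. In a blurry map, it passes for the intended peptide.

Plant biologists measure splicing of bZIP60 RNA by the length of PCR products. Yet wholly unspliced template can yield a little product of the spliced length, probably because a double hairpin upsets copying. They must subtract this background or report splicing that never occurred.

Both procedures apparently add a species to those under study. Now to your project.

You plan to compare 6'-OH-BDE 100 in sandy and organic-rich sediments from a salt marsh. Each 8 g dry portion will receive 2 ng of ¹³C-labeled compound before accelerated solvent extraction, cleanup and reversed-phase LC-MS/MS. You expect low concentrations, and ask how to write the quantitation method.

Your samples face vigorous conditions that your solvent standards never meet, and such conditions can redistribute one compound among several forms. The extractor is your kinase or polymerase. If you recognize only the form in the standard vial, you'll lose signal and may call a contaminated site clean. Don't borrow the plant biologists' subtraction, however, because your extra peak used to be analyte.

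Both native and labeled 6'-OH-BDE 100 transform, probably by rearrangement, into an unidentified OH-pentaBDE that runs a little earlier, and your extraction drives this further. Find it first by setting an extracted matrix spike against a solvent standard. Sediment shifts retention, so let the labeled channel locate the pair in every injection. Keep only coeluting native peaks with the confirmation transition, and look at the product position even when the parent is missing. Then, in standards, blanks and samples, total the two areas in each channel before dividing native by labeled.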